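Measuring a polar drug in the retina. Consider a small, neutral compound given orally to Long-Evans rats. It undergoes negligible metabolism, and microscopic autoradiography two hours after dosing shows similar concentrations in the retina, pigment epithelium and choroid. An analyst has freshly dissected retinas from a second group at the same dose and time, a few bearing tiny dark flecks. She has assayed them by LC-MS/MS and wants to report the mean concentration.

Adhering pigment distorts a retinal assay when it is much richer in drug than the retina. Brief formalin fixation then helps by allowing cleaner separation. The error factor is 1 + f(R − 1), where f is the fraction of sample mass that is contaminant and R is its concentration relative to retina.

In this example, the neighbouring layers have similar concentrations, so R is near one and the error practically vanishes. Fresh dissection is appropriate. The analyst should report the mean and its variability from the samples she already has.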